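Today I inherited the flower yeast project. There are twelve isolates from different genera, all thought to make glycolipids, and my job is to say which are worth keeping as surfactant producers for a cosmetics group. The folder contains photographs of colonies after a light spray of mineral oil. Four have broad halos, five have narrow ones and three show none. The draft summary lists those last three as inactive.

I cannot call them inactive yet. A halo requires outward movement, so a poorly soluble glycolipid might show little despite strong activity. I cannot predict whether that applies here, so all twelve get both tests.

I will repeat the halos and suspend matching unsprayed colonies in 500 µL of sterile water each, vortexing for 10 seconds. After 20 µL drops have sat on Parafilm for one minute, I will compare their widths with water and 1% SDS. Wider means more active. I will keep two rankings and reserve "inactive" for double negatives.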